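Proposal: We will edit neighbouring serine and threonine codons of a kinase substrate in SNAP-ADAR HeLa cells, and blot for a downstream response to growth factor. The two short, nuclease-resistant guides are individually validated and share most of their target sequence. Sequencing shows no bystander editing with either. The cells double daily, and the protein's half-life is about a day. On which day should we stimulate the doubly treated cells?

Review: Stray edits would be the usual objection, but both guides have already been cleared of those.

The date really turns on whether two treatments aimed at one location need a waiting period between them. Waiting helps if the first lingers and obstructs the second. If it finishes its work and lets go, the wait merely ages its product.

These guides probably let go, leaving the edit behind. Meanwhile, editing declines after about three days in rapidly dividing cells. If you gave the serine guide a two-day lead and then waited three more days for protein turnover, its edit would be waning at stimulation. You could then underestimate how much the two residues matter together.

Stimulate at about 72 hours, with both guides on the same clock. Overlapping guides of this kind need not compete, so combine them in one transfection at their validated doses, and repeat that mixture at 48 hours. This timing comes from single guides, and support for mixing is limited, so confirm both edits in RNA from a parallel well. Compare them with each guide given beside a distant, enzyme-recruiting guide at equal total dose, and revise the delivery order only for a loss peculiar to the overlapping pair.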